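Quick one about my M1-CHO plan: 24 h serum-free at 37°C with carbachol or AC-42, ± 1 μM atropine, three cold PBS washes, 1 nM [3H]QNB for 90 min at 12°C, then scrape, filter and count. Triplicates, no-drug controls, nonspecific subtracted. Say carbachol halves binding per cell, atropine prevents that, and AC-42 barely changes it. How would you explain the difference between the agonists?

I first ask what QNB counts. Binding assays on membranes rely on every receptor being accessible, which intact cells don't guarantee. But QNB is lipophilic and reaches internal as well as surface receptors, unlike charged N-methylscopolamine. Cooling to 12°C suppresses trafficking and may slow access, but 90 minutes at a concentration well above its Kd should give a reasonable measure of the total pool. Internalization alone is therefore unlikely to hide half.

Could leftover carbachol block the sites? It is hydrophilic, binds weakly and dissociates quickly. After three washes, I would need roughly tens of micromolar or more remaining to compete that well with 1 nM QNB, which is implausible. Atropine and AC-42 are better candidates for retention, yet those wells keep their binding.

I would conclude that carbachol causes receptor-mediated M1 downregulation, removing about half the receptors over 24 hours, probably through internalization and lysosomal degradation. AC-42 is a partial agonist with a different binding mode, and probably recruits the kinase and arrestin machinery too weakly to cause much loss. I couldn't call that biased signalling yet, since lower efficacy could suffice. To separate those explanations, I would compare downregulation at concentrations giving matched inositol phosphate responses.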